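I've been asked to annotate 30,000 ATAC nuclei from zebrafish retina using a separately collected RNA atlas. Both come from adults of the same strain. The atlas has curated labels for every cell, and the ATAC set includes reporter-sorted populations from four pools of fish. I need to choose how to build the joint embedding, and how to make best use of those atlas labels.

The standard worry with zebrafish is mismatched developmental stages, but these are all adults.

What matters more is that my rich labels sit on one side of the match. If I train on them, I tailor the common coordinates to that side, which probably makes them fit the other less well. The atlas's bipolar and amacrine cells would separate nicely, and I might mistake that for progress while more nuclei got the wrong name.

In human and mouse tissue, adding an RNA classifier usually fails to help, and it hurts GLUE. For fish that's only a suspicion, but it sets my starting point. I'll run unsupervised GLUE on counts with zebrafish peak–gene links, and bring in the labels afterwards through a 30-neighbor vote. The sorted populations can settle the question for the types they cover. I'll compare runs with and without the classifier on identical seeds, tuning its weight on two pools and scoring balanced accuracy on the other two. Unless its advantage exceeds the spread between runs, it stays out.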